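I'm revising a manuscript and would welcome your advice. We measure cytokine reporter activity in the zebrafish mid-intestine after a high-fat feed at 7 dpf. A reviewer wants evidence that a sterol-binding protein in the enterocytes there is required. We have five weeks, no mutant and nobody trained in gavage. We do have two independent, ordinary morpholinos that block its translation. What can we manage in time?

Your present oligos can do this by soaking alone. The mid-intestine's specialized enterocytes drink them in, and although you might expect endosomes to hold everything back, a working amount reaches the transcript. You can skip conjugates, and egg injection would fade too early.

Place separate groups in each morpholino or a control, at 20 µM in fish water, at 6 dpf. Wait 24 hours, then run the entire feeding challenge with oligo still present. Quantify both reporter and target protein within the pinocytic segment, since few genes have been tried this way. Describe any confirmed knockdown as partial and regional.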